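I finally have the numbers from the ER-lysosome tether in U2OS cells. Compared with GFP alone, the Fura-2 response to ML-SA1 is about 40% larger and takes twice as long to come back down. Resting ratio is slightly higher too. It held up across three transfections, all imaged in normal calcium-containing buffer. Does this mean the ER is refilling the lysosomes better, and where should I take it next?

Not on its own. The effect sounds reproducible, but Fura-2 reports cytosolic calcium from every source, and a single response doesn't measure refilling. With calcium outside, a larger, longer signal and a raised baseline make me suspect extra influx first, either store-operated entry or TRPML1 at the plasma membrane. Next would be the ER amplifying lysosomal release across the tighter contacts, then fuller lysosomes or slower clearance.

I'd next repeat it at the same ML-SA1 dose in calcium-free buffer with 0.5 mM EGTA, switching only a minute or two beforehand so the stores stay full. Add back 2 mM calcium once the trace settles. If the difference appears only on add-back, it's influx, and an Orai inhibitor such as 10 µM Synta66 will tell you whether it's store-operated.

If the difference survives without external calcium, empty the ER with 1 µM thapsigargin and add ML-SA1 as soon as that transient ends. Losing the difference suggests ER amplification, while keeping it points to the lysosomes themselves. The thapsigargin response also shows whether the tether has partly depleted the ER, which could explain your resting ratio.

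To test refilling directly, use GCaMP3 fused to TRPML1 and give two ML-SA1 pulses in calcium-free buffer, with washouts of about one, three or five minutes in separate dishes. Faster recovery of the second peak relative to the first, lost when the ER is emptied, would support your idea. You'll need a red version of the tether for this.

Before building on the result, add single-anchor controls at matched expression, since soluble GFP doesn't control for loading either membrane with protein. Confirm that the TRPML inhibitor ML-SI3 blocks the response, and check LAMP1 staining for enlarged or clustered lysosomes.

Today, you can fit decay constants to your existing traces and plot resting ratio against GFP brightness. GFP can bleed into Fura-2 measurements, so that small baseline shift may be optical.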